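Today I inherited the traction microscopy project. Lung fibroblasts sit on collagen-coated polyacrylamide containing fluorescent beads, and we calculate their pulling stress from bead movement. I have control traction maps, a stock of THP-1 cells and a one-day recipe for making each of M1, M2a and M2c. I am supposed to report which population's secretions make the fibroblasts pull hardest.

Like most people, I would instinctively replace the polarising medium and sample a day later, to keep LPS and IFN-γ off my fibroblasts. But M1 cells deliver their TNF-α, IL-1β and IL-18 early. I would be aspirating the very signals I need, and matching traction maps would then tell me little.

So I will bank both the first and second days' supernatants from three independent runs and put them through a cytokine panel that includes TGF-β. If the M1 signature drops away, I will mix recombinant stand-ins for all three populations at their mean first-day levels, with no polarisers.

Each population then needs dishes with real first-day supernatant, stand-in, stand-in plus polarisers, polarisers only and basal medium, all in the same low serum. I will age the polarisers for 24 hours without cells.

Only if stand-in plus polarisers matches the real supernatant's traction will I interpret the stand-ins alone. Otherwise, I probably have an ingredient or dose wrong. I am borrowing from modest evidence in compacting gels, which makes that check essential here.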